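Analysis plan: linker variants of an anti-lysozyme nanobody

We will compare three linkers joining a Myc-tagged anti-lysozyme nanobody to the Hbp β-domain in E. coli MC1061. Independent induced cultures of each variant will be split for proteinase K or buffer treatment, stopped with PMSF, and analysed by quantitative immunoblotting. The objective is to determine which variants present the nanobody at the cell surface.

The primary outcome will be percentage fusion loss minus percentage SurA loss within each culture, both relative to the buffer-treated portion. OmpA will be reported but cannot qualify a variant, because in this strain with nanobody fusions it can survive a digest that consumes almost half of periplasmic SurA. Comparable fusion loss can occur with no surface signal. A variant will be classed as displayed if the difference is clearly positive, beyond replicate scatter, and unpermeabilized cells show anti-Myc immunofluorescence. All others will be classed as "display not demonstrated".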